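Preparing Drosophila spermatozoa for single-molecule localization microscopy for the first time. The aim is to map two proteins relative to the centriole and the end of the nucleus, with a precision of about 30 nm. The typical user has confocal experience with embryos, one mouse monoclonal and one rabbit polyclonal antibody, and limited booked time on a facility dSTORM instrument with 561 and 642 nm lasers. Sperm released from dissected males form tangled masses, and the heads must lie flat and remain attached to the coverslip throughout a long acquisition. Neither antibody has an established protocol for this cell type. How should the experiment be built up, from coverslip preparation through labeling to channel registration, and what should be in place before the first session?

Establish the staining by confocal before using any dSTORM time. Coat plasma-cleaned #1.5H coverslips with 0.1% poly-L-lysine and add sparse 100 nm TetraSpeck beads. Open seminal vesicles from males isolated for five days, draw the sperm out thinly in PBS, and let them settle for 20 minutes. Spin them down if heads lift.

Compare 4% formaldehyde followed by 0.3% Triton with cold methanol, 10 minutes each. Goat and donkey IgG secondaries often label the centriolar region of mature fly sperm by themselves, so use anti-rabbit and subclass-matched anti-mouse VHH nanobodies. These seem less prone to this and place the dye closer to the target. Choose Alexa Fluor 647 for the weaker target and CF568 for the other, and postfix after labeling. Titrate each primary separately from 1:100 to 1:1000, checking that no-primary controls leave mature sperm necks blank. Include matched IgG and ideally knockdown controls, since your primaries might stick too.

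Both channels are now occupied, so also pair each protein with a landmark in separate samples. Poc1B-GFP with a labeled nanobody is a good centriole candidate, as many standard markers disappear during maturation. A diffraction-limited DNA image gives only an approximate nuclear end.

Image isolated, flat heads in fresh glucose oxidase/catalase buffer with glucose and 50 to 100 mM MEA, collecting about 20,000 frames at 20 ms, 642 nm first. Correct drift with the beads and register channels using a dense bead field.

Arrive with validated labeling, heads that stay put for an hour in buffer, and spare coverslips. Start with one target labeled in both colors, aiming for registration error below 15 nm.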